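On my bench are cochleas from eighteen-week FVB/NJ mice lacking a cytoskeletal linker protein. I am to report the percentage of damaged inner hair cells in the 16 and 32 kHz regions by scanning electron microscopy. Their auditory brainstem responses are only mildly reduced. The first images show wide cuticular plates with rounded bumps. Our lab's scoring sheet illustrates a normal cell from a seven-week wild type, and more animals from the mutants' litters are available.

The picture on that sheet is too young for this job. Wild-type FVB/NJ plates can be enlarged and knobbed by about four months, even with good hearing. From above, they can look much like swollen mutant plates, so the sheet could have me counting healthy cells as damaged.

My priority is therefore to prepare eighteen-week wild-type littermates and image the same two regions. The age effect rests on one colony, with no firm dimensions or starting date. If our controls show it, I will add it to our description of normal inner hair cells, without extending it to outer hair cells or other strains.

Those littermates will define my cutoffs. I will hold the tilt constant and give apical area and knob presence their own columns. If many controls fail, I am probably still scoring age.

The other essential is to look inside the bumps I cannot call. I will reserve cochleas for radial sections and transmission electron microscopy. An ordinary older plate should be dense and uniform throughout, including any overhang. Breaks in the plate, or a plate shifted to the cell's edge with the apex bulging into the scala media, would point to real damage.

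As a cross-check, I will stain for confocal microscopy. I expect even actin and spectrin, apart from the spot where the kinocilium stood, and a surrounding ring of microtubules. Microtubules sitting in central holes would suggest remodeling. Because this contrast is documented only through two months, I must verify it with the littermates.

Then I can calculate two percentages per mouse and region, one for abnormal plates and one for fused or disarrayed bundles. Each is 100 times affected cells divided by cells examined. I will plot each against response amplitude loss at 16 or 32 kHz. The mild hearing deficit settles nothing about the plates, since swollen ones can coexist with good responses.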